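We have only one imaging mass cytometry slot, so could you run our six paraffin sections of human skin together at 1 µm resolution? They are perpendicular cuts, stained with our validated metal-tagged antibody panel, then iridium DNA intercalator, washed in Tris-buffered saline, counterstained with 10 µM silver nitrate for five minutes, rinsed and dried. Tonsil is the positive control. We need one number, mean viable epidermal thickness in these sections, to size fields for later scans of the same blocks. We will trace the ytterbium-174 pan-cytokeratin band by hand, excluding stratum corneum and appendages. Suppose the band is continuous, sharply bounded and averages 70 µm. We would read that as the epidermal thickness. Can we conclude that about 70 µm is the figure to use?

The measurement depends on keratin-bound ytterbium marking the viable epidermis and being recorded in the right place. A validated pan-cytokeratin stain should cover the basal through granular layers, and hand tracing removes stratum corneum and appendages. Tonsil checks that the staining worked, while a continuous, sharply bounded band argues against patchy labelling or appreciable movement of the tag.

The unusual step is silver nitrate after Tris-buffered saline, since residual chloride can precipitate silver chloride. That could leave deposits or make the counterstain uneven, but the thickness is read from ytterbium. Silver has masses of 107 and 109, and its simple oxides, chlorides and argides fall between about 123 and 149, while its dimers lie at 214–218. None reaches 174, and iridium at 191 and 193 is also well clear. Deposits that seriously obstructed ablation would leave gaps or distortions, which the stipulated band does not have. Minor spillover from other antibody channels would not plausibly create a sharp, continuous extension of the epidermis.

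Geometry is the next consideration. Oblique sectioning would inflate thickness, but these cuts are perpendicular, and even a 10° error would add only about 1.5%. At 1 µm resolution, a pixel of uncertainty at each boundary amounts to roughly 3% of the result, which is immaterial for sizing fields. Fixation and embedding shrink skin, so the number may differ from thickness in life. However, the later scans will use the same blocks, making the processed dimension the relevant one. A value of 70 µm is also anatomically reasonable.

None of these concerns changes the interpretation. Run the six sections together as planned and, if the band is as described, use about 70 µm as their mean viable epidermal thickness for sizing the later fields.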